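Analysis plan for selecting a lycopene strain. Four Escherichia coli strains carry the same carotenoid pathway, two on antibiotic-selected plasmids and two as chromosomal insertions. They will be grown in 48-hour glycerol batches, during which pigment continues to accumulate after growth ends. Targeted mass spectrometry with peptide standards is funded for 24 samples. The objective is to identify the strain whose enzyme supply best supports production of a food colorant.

Rank the strains on samples taken as each enters stationary phase, and use the remaining twelve samples for early exponential growth. If funding shrinks, keep the late harvest. A conventional exponential comparison can show a tie between strains that later diverge, because selection does not guarantee sustained plasmid expression.

Pilot curves of density, pH and lycopene will locate each plateau. Triplicate cultures will share a pH regime and, where resistance allows, antibiotic exposure. Late samples will be collected before density declines.

Each enzyme will be expressed in nanograms per microgram of soluble protein and summed by operon and pathway, so that a good total cannot conceal a weak operon. Retention will be calculated as late abundance divided by early abundance. Values clearly below one will count as fading, a property relevant to strain choice that will not be adjusted away. Low expression will prompt tests for plasmid loss or deletions.

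This design extrapolates from limited, correlative evidence in gas-fed clostridia. Final lycopene titers will therefore check the ranking and prevail in any disagreement.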